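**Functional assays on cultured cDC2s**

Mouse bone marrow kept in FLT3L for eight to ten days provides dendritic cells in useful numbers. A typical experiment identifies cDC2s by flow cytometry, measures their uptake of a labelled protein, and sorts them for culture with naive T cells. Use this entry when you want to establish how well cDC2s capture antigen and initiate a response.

1. Chill cells throughout staining, since surface CD115 disappears readily.
2. Select live, single CD11c+ B220− MHCII-high CD24-low CD172α+ cells. Treat this as a parent gate, because DC precursors may account for half or more. Their heavy antigen capture and feeble priming inflate bulk uptake and dilute priming per cell.
3. **Sort CD115− CX3CR1− cells as functional cDC2s.** This is the decisive step, as precursors express both receptors. Use fluorescence-minus-one controls, and retain precursors for comparison.
4. Subdivide cDC2s by CD83 where maturity matters. Both fractions prime CD4 cells well, but mature CD83+ cells prime CD8 cells far better.
5. Measure uptake per subset after one hour with fluorescent ovalbumin at 37°C, using 4°C to control for binding. Expect modest cDC2 signals.
6. To test priming, pulse with 100 µg/mL ovalbumin for 30 minutes before washing and sorting. Titrate against 25,000 naive OT-II cells for three to five days, monitoring viability because precursors survive poorly.
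7. Log frequencies in every condition, since stimulation changes them. Validate this exclusion before using it on tissues or human cells, where it is unestablished.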